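When you test a drug on C. elegans pumping, standard electropharyngeogram scoring can suggest no change in duration even though video shows longer contractions. In intact wild-type worms paced at 1 Hz, the L-type antagonist nemadipine-A lengthens contractions by about a third, yet the usual E-to-R interval can show no significant change in cut heads treated briefly at a lower dose.

The endpoint is one possible explanation. E marks contraction onset and R marks corpus repolarization, but the terminal bulb repolarizes later, at the small r spike. Limited evidence from traces with a clear r suggests that E-to-r catches the lengthening. Alternatively, the whole pump may lengthen, with E-to-R falling short because of low dose, brief exposure, few animals or automated scoring.

Results differ between labs, so check this on your own control and treated traces. One workable protocol is to pace channelrhodopsin-expressing pharynxes at 1 Hz with 10 or 35 ms blue pulses and discard the first five pumps. Fast pacing shrinks the drug's effect in wild type. Mark E, R and r by hand on the same pumps, blind to treatment, and compare per-animal changes in E-to-R and R-to-r with two-sided tests. If R-to-r changes, report E-to-r too. If it holds steady, keep E-to-R. If neither changes, try a stronger or longer treatment before calling the drug inactive.

The r spike is often indistinct. Record it as missing, never substitute R, and report the scorable fraction in each group. If r is often unreadable or the estimate is noisy, limit your conclusion to E-to-R or film the grinder, allowing for poorer drug access in intact worms. One way is to immobilize worms on 10% agarose with polystyrene beads, record at 20 frames per second, and average many contractions on a kymograph.

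E-to-R suffices when it clearly changes and you only need to know that timing is affected. It detects prolonged pumps in several egl-19 mutants, and in egl-19(n582ad952) it agrees with video that nemadipine-A shortens pumps. However, cut-head recordings of that mutant can miss failures to follow the light that video reveals in intact worms.

The duration mismatch is not established for other drugs, mutations alone or unpaced pumping, but rescoring existing traces is cheap, so check there too. Before concluding that pump duration is unchanged, mark r and compare E-to-r with E-to-R on the same pumps.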